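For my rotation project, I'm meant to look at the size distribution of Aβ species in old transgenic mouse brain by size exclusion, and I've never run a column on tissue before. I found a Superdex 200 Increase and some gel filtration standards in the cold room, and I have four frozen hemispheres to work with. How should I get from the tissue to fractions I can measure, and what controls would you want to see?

I'd run a detergent-free extract and measure the fractions by ELISA, since there will be too little Aβ to follow by UV. Practise on spare brain first, then process your hemispheres individually. Dounce each in five volumes of ice-cold TBS with protease inhibitors and spin at 100,000 g for an hour at 4°C. A 16,000 g spin for 30 minutes retains more large aggregates, but risks clogging the column. If your line has diffuse plaques, those aggregates may include fragments released by homogenising, so assay a little extract after each spin to see how much the harder one removes. Keep the pellet and some input, and inject the supernatant fresh without concentrating it.

Assuming yours is the 24 mL 10/300 column, ask someone to show you the system and set the pressure limit. Wash out the storage ethanol slowly with water, then equilibrate with two column volumes of filtered, degassed TBS. Run at 0.5 mL/min at room temperature, or about half that in the cold. Run your standards first, with blue dextran separately to mark the void at around 8 mL. Inject 500 µL of extract and collect 0.5 mL fractions from 6 to 24 mL into low-binding tubes containing BSA to give 0.1%, which limits adsorption.

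Measure total Aβ after denaturing a portion of each fraction in 5 M guanidine, because aggregates hide epitopes. Dilute to a level your ELISA tolerates and match the standards. If that leaves too little signal, immunoprecipitate and blot pooled fractions. Use end-specific Aβ40 or Aβ42 antibodies, since 6E10 also detects soluble APP.

For controls, I'd want age-matched wild-type extract, freshly prepared Aβ monomer alone and spiked into that extract, a blank run to check carryover, and a repeat injection. Compare summed fractions with the input, as poor recovery can distort the whole profile.

Expect mainly a void peak and a late monomer peak. Report sizes as apparent, because Aβ doesn't behave like globular standards. If most signal is in the void, Superose 6 will resolve larger species better.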